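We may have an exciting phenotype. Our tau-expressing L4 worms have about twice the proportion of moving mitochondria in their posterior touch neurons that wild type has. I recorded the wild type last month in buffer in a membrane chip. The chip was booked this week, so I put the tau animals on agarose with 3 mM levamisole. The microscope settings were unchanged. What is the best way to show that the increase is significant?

The natural first move is a t-test between strains, but that cannot separate tau from levamisole. This dose alone can roughly double the moving fraction, even inside a chip, while slowing anterograde movement. Refilm both strains drug-free at one chip pressure, then compare per-animal fractions and speeds separately. Because the evidence is narrow, also image wild type with chip alone, drug alone and both. If the combined group matches the drug-only group and both exceed chip alone, levamisole is raising the fraction. Never pool treated and untreated movies.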